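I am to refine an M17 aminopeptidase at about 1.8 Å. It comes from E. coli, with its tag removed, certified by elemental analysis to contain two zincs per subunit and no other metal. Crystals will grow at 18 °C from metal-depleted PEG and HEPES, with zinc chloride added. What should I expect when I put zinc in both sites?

I will be declaring an element and letting other numbers adjust around it. If a declaration is false, those numbers bend to cover it. Virologists who wrongly assume that two colour reporters contribute equally underestimate how many genomes start an infection in a cell.

Here that would require a second candidate metal. These enzymes can carry manganese from E. coli through EDTA treatment and crystallization with zinc, and it then passes for zinc at about 0.8 occupancy. But this batch's metal content is measured, and my solutions introduce no rival. Zinc is the only candidate.

I expect occupancies near one, B-factors like those of the ligands, and Zn–O distances around 2.0–2.1 Å. I'll collect the usual single dataset, model zinc at both sites and refine normally.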